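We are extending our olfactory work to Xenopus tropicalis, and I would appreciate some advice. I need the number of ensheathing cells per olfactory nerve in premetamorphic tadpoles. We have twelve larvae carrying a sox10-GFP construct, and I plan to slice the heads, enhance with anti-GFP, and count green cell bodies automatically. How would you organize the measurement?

A quick GFP count could miss nearly the whole population. In larval X. laevis, even enhanced sox10-GFP shows only sparse, round, mostly superficial cells of uncertain identity, while vimentin reveals about 300 fusiform cells across the nerve.

Results vary between labs and may not transfer to tropicalis, so pilot both labels first. After one hour of fixation, incubate 300 µm horizontal slices in anti-vimentin, diluted 1:250, for two nights at 4°C. Counterstain nuclei. If the vimentin-positive processes surround dextran-labeled axons in cross-section, count those cells as putative ensheathing glia.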